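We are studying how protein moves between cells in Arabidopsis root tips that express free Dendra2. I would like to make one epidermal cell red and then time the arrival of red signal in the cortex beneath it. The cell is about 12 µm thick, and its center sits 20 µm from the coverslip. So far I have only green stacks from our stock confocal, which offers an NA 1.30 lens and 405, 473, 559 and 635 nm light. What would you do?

Red signal in a neighbor arises from either transport or direct conversion, and 405 nm light directly converts the underlying cortex. Choose primed conversion instead, which your confocal can confine to about 4–8 µm in depth as it stands. At NA 1.30, apply 473 nm at 2–4 µW together with 635 nm at 1–2 mW, both measured at the specimen. Scan a 4–5 µm circle within the cell rapidly, around 2 µs per pixel, starting with several seconds. Confinement in roots needs checking, so inspect an immediate z-stack before interpreting any later spread.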